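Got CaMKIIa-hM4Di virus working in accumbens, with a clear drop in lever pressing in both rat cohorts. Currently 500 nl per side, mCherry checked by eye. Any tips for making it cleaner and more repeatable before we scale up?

I'd first tighten the injections and confirm that the effect needs hM4Di.

1. Pilot 250 to 300 nl per side at 100 nl/min, waiting ten minutes before withdrawal, since 500 nl can span core and shell. Check that the effect survives.
2. Reserve one virus lot in single-use aliquots, and fix the expression time at about four weeks.
3. Include mCherry-only rats, giving everyone ligand and vehicle in counterbalanced order at a fixed dose and interval.
4. Map expression onto atlas plates blind, with exclusion criteria set beforehand.
5. Measure locomotion and free reward consumption, since either could explain reduced pressing.
6. Confirm inhibition in a subset by slice recording or Fos.

This promoter expresses in both D1 and D2 projection neurons, so avoid pathway-specific claims.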